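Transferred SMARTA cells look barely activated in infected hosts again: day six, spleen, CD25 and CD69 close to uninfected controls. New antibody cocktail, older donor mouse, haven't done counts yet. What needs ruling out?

Rule out timing first, because the cells may well be fine. CD69 and CD25 peak within the first one to three days and are usually back near baseline by day six of an acute infection such as LCMV Armstrong. Expansion and CD44 are the useful readouts now.

Do the counts, and check CD44 on the congenically marked donors. From 10,000 transferred cells, a good Armstrong response gives hundreds of thousands to millions per spleen, nearly all CD44 high, while uninfected hosts have barely detectable donors. If you see that, nothing needs fixing. Otherwise, work through these:

1. The cocktail or gate is misleading you. Stain splenocytes activated overnight with anti-CD3 and anti-CD28, using old and new cocktails side by side, and titrate anything dim. Host Tregs are a handy CD25 control in your existing files. Include a mouse without transferred cells, since rare donor gates easily fill with host events.

2. The infection didn't take. Host CD8s should be expanding and largely CD44 high. If they look naive too, use a fresh aliquot and check the titre, route and that your strain carries GP61-80.

3. The donor cells were poor or rejected. This fits a good host response with few donors. Age alone rarely abolishes the response, but check that the input is Vα2 and Vβ8.3 positive and mostly CD44 low. Use a 6 to 12 week old donor of matched background, and never put male cells into females.

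4. You transferred too many. Around a million cells compete for antigen and respond less per cell, so use about 10,000 for this time point.

Next time, stain day six for CD44, CD62L, PD-1, CXCR5 and SLAM. If you need CD25 and CD69 themselves, add a group given 0.5 to 1 million cells and harvest 24 to 48 hours after infection. If doubt remains, five hours with GP61-80 peptide and brefeldin A should reveal IFN-γ in properly primed donors.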